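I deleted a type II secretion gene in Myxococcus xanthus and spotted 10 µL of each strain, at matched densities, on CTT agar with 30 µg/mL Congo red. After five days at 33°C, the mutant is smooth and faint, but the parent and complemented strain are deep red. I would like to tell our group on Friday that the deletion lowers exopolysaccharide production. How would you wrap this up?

Announcing reduced EPS now could mislabel a strain that simply grows badly on Congo red. Your dose can inhibit envelope mutants, and complementation restores resistance too.

Set up triplicate tenfold dilutions on dyed and plain CTT, then compare each strain's ratio of dyed to plain CFU/mL. Alongside, use separate 0.5% agar plates containing calcofluor white (50 µg/mL) or trypan blue (20 µg/mL), checking for even growth and a faint EPS-negative control. Reduced survival with normal staining means sensitivity without a detectable EPS defect. On Friday, present the cause as unresolved.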